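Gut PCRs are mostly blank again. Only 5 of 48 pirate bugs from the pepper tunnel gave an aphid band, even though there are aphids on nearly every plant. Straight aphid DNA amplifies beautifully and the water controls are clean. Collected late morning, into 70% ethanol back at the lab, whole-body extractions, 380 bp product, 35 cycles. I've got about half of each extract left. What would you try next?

My best bet is that the aphid DNA is being digested before you preserve it, and 380 bp is long for what remains. Inhibition or poor extraction comes next. I would work in this order.

1. Test eight negatives and two positives with predator or general insect primers, neat and diluted 1:10. Also spike aliquots with a trace of aphid DNA and run the aphid assay. A failed spike or rescue by dilution indicates inhibition, so dilute or add BSA at 0.4 µg/µl. A working spike with no predator band means poor extraction.
2. If those pass, switch to aphid primers giving 100 to 200 bp and run 40 cycles, or use qPCR. Check sensitivity with aphid DNA serially diluted in starved predator extract before using your remaining samples, since pure aphid DNA is an easy test. Include starved predator and water controls.
3. If bands remain scarce, recollect straight into cold 95 to 100% ethanol in the tunnel, one bug per tube, and store at −20 °C. Try both early morning and late afternoon.
4. Preserve bugs 0, 2, 4, 8 and 24 hours after an observed aphid meal to establish your detection window.

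If fed bugs stay positive for hours while tunnel bugs remain blank, the low rate may be real. Orius often prefer thrips, so save some extract to test for those.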